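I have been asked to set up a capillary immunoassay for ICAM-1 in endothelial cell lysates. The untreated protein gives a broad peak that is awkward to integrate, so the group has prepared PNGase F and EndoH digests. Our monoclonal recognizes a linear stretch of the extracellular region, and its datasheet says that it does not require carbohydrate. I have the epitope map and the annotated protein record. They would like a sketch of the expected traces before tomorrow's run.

A quick sketch would show a tall, narrow peak after PNGase F, just where we might get a flat trace. The instrument only sees bound antibody, and this enzyme turns each glycosylated asparagine into negatively charged aspartate.

So my first job is to lay the glycosylation sites over the entire epitope, including its edges and the gaps between critical contacts. A new charge could disturb binding from a neighboring position, and the datasheet's remark about carbohydrate does not cover that. If an occupied site falls among the contacts, I will draw a dashed peak at backbone size and label it "present, possibly undetected."

EndoH needs its own sketch. It leaves the asparagine with one sugar attached, so the signal may survive, with a shift that depends on the glycans these cells make.

The evidence for this loss of binding is narrow, so I need to test our clone. I will run the same digests with total-protein detection and with an antibody that binds far from any glycan. If that antibody finds a peak and ours does not, we have lost recognition.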